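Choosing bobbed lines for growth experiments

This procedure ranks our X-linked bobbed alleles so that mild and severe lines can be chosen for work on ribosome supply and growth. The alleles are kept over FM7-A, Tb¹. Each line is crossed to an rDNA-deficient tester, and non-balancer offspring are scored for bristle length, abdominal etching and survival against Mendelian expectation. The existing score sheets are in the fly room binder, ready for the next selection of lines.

1. Rebalance over FM7c before ranking. FM7-A is an X;4 translocation whose unmarked fourth carries rDNA and the essential X tip, so even non-balancer offspring can inherit rDNA that masks bobbed.
2. Next, make a recessive fourth-chromosome marker homozygous, because outcrossing alone may leave that piece behind. Keep this order, since FM7-A males die without it.
3. Repeat the tester crosses and choose lines from the new scores. The old sheets assume ordinary ratios, and hidden rescue can make severe alleles look mild.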